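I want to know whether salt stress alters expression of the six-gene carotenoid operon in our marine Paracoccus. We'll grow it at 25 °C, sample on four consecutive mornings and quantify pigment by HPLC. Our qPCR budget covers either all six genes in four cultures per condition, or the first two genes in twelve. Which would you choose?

Your second design buys precision by assuming that a subset represents the whole. Replication can't test that assumption, because every repeat omits the same things. Even genes copied onto one RNA can respond differently, perhaps because the copying starts or ends partway along, or because segments decay at different rates.

With twelve cultures, you could get a very convincing null for two genes while missing a change in the other four, and dismiss salt as irrelevant. I don't know whether Paracoccus behaves this way, as the evidence is slim and comes from a cyanobacterium, but only your first design could reveal it.

Measure all six, since co-transcription doesn't make two genes a readout for the pathway. Analyse each across the four mornings, beside pigment per cell from the same samples. If two seem to diverge, see whether their Cq difference shifts with salt, which cancels reference error, and confirm with a second amplicon. Report any gene with a wide interval as unresolved.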